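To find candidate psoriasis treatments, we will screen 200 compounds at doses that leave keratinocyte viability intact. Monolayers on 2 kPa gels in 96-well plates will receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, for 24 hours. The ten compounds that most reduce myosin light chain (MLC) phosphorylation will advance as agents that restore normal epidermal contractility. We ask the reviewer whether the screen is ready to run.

Review. Dying cells are the usual source of false hits in a screen for a reduced signal, but the chosen doses take care of that. My concern is that the direction counted as recovery comes from a model built differently from the tissue. Where the measured activity depends on different attachments in model and tissue, a disease stimulus may push it opposite ways, and correcting the model need not correct the tissue.

Here the wells contain cells pulling on matrix, while the upper epidermis relies on cell-cell junctions, which inflammation weakens. That may explain, though it is unproven, why this cocktail raises phospho-MLC in monolayers and lowers it in stratified epidermis. Soft gels leave the disagreement intact. You would be selecting compounds to suppress a signal that is already low in inflamed tissue, and might discard useful ones. KD025, for example, protects junctions at 20 μM without significantly changing diphosphorylated MLC in that tissue.

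The hit criterion therefore needs revising. First establish the treated/control ratio in your own reconstructed epidermis at 24 hours, staining phospho-Ser19 and phospho-Thr18/Ser19 MLC, because the evidence for the fall comes mainly from one cell line. Define rescue as a return towards untreated tissue, including continuous cell outlines. For the first pass in monolayers, score junction integrity and nuclear YAP, whose responses to the cytokines do carry over. Neither reports myosin phosphorylation, so measure that directly in tissue for every compound you advance.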